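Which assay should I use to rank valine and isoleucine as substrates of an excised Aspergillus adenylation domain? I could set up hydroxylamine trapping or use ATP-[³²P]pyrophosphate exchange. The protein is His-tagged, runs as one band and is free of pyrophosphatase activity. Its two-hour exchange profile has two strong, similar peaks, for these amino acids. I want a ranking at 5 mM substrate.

The usual fear is that a contaminant will destroy the labelled pyrophosphate, but your preparation lacks that activity.

Your choice does resemble cases where an assay requires an additional event and overlooks anything that cannot supply it. Exchange needs adenylation to run backwards, and some functional domains give no signal, probably because their reaction is effectively one-way. Trapping is the remedy for those.

That failure requires a missing reverse reaction, however, and your two peaks show that it occurs with both substrates. A domain with a clear exchange profile doesn't need trapping.

Use exchange, with 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate and 2 mM MgCl₂ at pH 8 and 25 °C. Endpoints separate close candidates poorly, so take several early samples, count the charcoal-bound label, subtract background and compare the initial rates.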